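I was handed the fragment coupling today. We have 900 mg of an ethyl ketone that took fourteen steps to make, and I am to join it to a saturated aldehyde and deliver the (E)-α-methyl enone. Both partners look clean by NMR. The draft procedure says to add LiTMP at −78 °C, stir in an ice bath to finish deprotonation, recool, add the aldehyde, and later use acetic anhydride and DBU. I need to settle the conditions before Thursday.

The usual approach is to enolize at any convenient temperature and trust DBU to deliver the more stable alkene, but the elimination need not converge on E. With a ketone this complex, going above −30 °C could leave me with about 25% Z. I cannot rely on recooling or extra DBU to undo that, so the ice bath has to go. Warming may alter enolate geometry or aggregation and hence the aldol mixture, although that is unproven.

I will first check that the remote alcohols on the ketone are protected as silyl ethers, because acetates and carbonates risk degradation. Then I will proceed as follows.

1. I will fit an internal thermocouple, add 2 equivalents of LiTMP dropwise to the ketone (0.05 M in THF) at −78 °C, and stir for 30 minutes.
2. I will let the solution reach −50 °C, and no higher, for 20 minutes. This is the step I must stay and watch.
3. Back at −78 °C, I will add 1.5 equivalents of aldehyde, wait 2 hours, quench with aqueous bicarbonate and collect all the adducts from the column together.
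4. I will acetylate in THF at 0 °C for 30 minutes, using 4 equivalents of acetic anhydride and 5 of DMAP, then add pH 7 buffer and purify.
5. I will leave the acetates with 35 equivalents of DBU in THF overnight at room temperature, buffer again and purify, hoping for 60–65% overall.

Before that last column I need the crude β-vinyl integrals. E should be the downfield signal, near δ 6.6, and should show an NOE from the α-methyl to the γ-protons.

The evidence for the temperature effect is narrow, so I will try small cold and warm portions first and judge them only after elimination. If the main batch overshoots −30 °C, I must allow for an isomer separation or a colder repeat.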